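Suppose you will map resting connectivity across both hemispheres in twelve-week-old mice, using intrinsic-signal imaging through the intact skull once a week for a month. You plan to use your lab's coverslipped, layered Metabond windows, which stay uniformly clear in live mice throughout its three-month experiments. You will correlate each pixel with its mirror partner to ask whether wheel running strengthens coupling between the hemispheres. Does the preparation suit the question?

**1. When does the adhesive threaten an analysis like this?**

A single layer of cyanoacrylate or Metabond-like methacrylate, coverslipped while wet across both hemispheres, leaves permanent blind patches. Every hidden pixel loses its own signal and its correlation with the opposite side, so a patch on the left also removes the matching area on the right from the mirror map.

For a lab with that problem, the default is Norland Optical Adhesive 61 (NOA61), cleared of bubbles and then cured with ultraviolet light. It leaves fewer patches and shows more surface vessels. Results differ between labs, so anyone adopting it should compare it with their usual method.

**2. Which fact decides whether that concern applies here?**

This lab's layered windows stay uniformly clear in live mice for three months, well beyond the month required. Both members of every pixel pair are therefore visible. The product name alone would not settle the matter, since Metabond can also leave patches. What counts is how these windows perform in living animals over the necessary period. NOA61 has not been shown to beat layered cyanoacrylate or genuine Metabond, so a switch would mean learning a new procedure with no established gain.

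**3. How should the experiment proceed?**

Build the windows by the established layered protocol, treating runners and controls alike, and allow the normal recovery period. At each weekly session, take the routine look at the surface vessels and then record. Align the images to the midline, apply the usual brain mask and preprocessing, and correlate each pixel's time course with that of its mirror partner. Summarize those correlations for each mouse and compare the groups over time, with the animal as the unit of analysis. Keep the layered Metabond windows and run the experiment as planned.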